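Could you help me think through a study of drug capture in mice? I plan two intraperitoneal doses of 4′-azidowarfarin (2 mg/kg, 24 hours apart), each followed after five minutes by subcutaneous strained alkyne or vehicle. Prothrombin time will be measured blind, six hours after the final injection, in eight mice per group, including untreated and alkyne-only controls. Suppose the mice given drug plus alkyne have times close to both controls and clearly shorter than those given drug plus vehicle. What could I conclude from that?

My first question is whether the tagged drug still works, since adding an azide could weaken warfarin's inhibition of vitamin K epoxide reductase. If it were inactive, normal clotting after the alkyne would mean nothing. But I would then also expect normal times with drug plus vehicle, and yours are clearly longer. The compound is therefore active at this dose. It needn't match warfarin's potency for the comparison to hold.

Next I wonder whether the alkyne could shorten clotting time on its own. It would need a large effect to cancel anticoagulation, and the alkyne-only mice look like untreated ones, which argues against that. The vehicle comparison also accounts for the injection and formulation, assuming both groups receive the same vehicle.

That leaves how the alkyne acts. I can imagine it altering drug absorption or metabolism, which would be invisible in mice given no drug. However, the injections go into separate sites, and an incidental interaction would have to remove nearly all the effect. I find that less likely than the reaction these two compounds were designed to undergo, although clotting times alone cannot demonstrate a chemical bond.

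I would conclude that the alkyne largely prevents azidowarfarin's anticoagulant effect on this schedule, supporting capture in the animal to give an inactive or readily cleared product. Finding the triazole in plasma or urine, with less free drug, would establish that mechanism directly. Because the alkyne follows within five minutes, the result demonstrates prevention, and reversing established anticoagulation would need a delayed-dose experiment.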